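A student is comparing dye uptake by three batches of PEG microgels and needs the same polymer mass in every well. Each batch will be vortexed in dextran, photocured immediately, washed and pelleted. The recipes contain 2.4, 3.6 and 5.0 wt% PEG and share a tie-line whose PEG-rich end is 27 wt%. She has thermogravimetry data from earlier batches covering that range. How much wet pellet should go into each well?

Question 1. Will equal pellet masses supply equal polymer?

No. Vortexing seems to partly homogenize the phases, so immediately cured pellets reflect overall PEG despite their shared endpoint.

Question 2. How should she calculate each portion?

She should fit the earlier pellet fractions against overall PEG, using a straight line with an intercept, then divide the desired polymer mass by each interpolated fraction.

Question 3. What could spoil that calculation?

A long pause before curing raises polymer content, and packing must match too. Support for the linear rule is narrow, so she should verify one new pellet by thermogravimetry.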